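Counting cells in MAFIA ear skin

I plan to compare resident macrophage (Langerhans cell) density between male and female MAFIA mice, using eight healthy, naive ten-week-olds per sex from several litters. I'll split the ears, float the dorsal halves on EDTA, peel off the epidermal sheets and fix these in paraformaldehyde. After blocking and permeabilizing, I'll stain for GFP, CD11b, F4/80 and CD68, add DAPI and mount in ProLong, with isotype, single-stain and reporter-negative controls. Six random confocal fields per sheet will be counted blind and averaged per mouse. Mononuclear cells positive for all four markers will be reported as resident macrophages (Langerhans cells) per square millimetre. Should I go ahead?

The main question is whether these markers identify Langerhans cells without a langerin stain. The MAFIA reporter follows Csf1r expression, and GFP, CD11b, F4/80 and CD68 would also label dermal macrophages in whole skin. Peeling the epidermis removes that competing population. In healthy, naive adult epidermis, Langerhans cells are essentially the only myeloid residents, while the other abundant leukocytes, dendritic epidermal T cells, should not carry this combination. Recruited monocytes should be rare beside roughly 500 to 1,500 Langerhans cells per square millimetre.

Cell loss before fixation also seems unlikely. The MAFIA depletion construct requires a dimerizing drug, which these mice will not receive. EDTA separation takes roughly an hour or two, whereas substantial emigration from explanted skin takes a day or more. EDTA also avoids the proteolysis that can strip surface markers.

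Requiring four positive signals could undercount cells if one stain were weak. However, Langerhans cells normally express these markers, antibody staining strengthens the GFP signal, and permeabilization exposes intracellular CD68. The sheet is only about 10 to 30 µm thick, so antibodies should reach the cells from its basal face within an ordinary incubation. The listed controls address background and spectral spillover.

Counting should be manageable at the expected density. Cell bodies lie roughly 30 µm apart, compared with nuclei under 10 µm across, so DAPI should distinguish neighbours even when their dendrites approach each other. A field about 300 µm wide would contain roughly 90 cells, giving around 500 across six fields. Counting noise would then be roughly 4 to 5% per sheet, probably below the variation between mice.

Go ahead as planned. The risk of substantial misidentification or loss appears low, and the counts can be reported with good confidence as Langerhans cell density in the dorsal ear epidermis of these mice.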